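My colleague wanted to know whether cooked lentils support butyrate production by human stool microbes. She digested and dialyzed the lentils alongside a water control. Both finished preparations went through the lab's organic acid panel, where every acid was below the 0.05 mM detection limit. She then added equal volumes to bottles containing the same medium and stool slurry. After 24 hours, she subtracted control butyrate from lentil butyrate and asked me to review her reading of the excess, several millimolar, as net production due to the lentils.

Her calculation is sound. Subtracting endpoints misleads when a food digest brings acids into the culture, which can happen even after long dialysis. Food bottles then start above the control, and that head start gets credited to the microbes.

Here, the very preparations that went into the bottles were assayed and contained no detectable acids. Any butyrate they supplied was below 0.05 mM before dilution, far too little to explain a difference of several millimolar. The medium and stool may have supplied some butyrate, but they supplied it equally to both sets of bottles, so it cancels.

She should therefore go ahead with the usual calculation: lentil effect = mean lentil concentration at 24 hours − mean control concentration at 24 hours. The report should give that difference with its uncertainty across replicate bottles, and the methods should mention the panel and its detection limit. Her phrase "net production" is right, because microbes can consume acids as well as make them. I approved the analysis without asking for further measurements.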